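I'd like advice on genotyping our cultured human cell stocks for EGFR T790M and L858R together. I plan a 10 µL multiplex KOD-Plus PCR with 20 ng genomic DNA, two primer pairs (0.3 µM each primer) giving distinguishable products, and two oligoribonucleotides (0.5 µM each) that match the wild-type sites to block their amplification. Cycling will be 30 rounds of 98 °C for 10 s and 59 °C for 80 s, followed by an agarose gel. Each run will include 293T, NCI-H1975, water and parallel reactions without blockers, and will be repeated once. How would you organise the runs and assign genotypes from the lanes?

Run each stock in adjacent lanes with and without blockers, and score each site by whether its band survives blocking. Use two master mixes differing only in the oligoribonucleotides, include 293T, NCI-H1975 and water in both, and set up the repeat independently.

Accept a run when water is blank, both control lines give both products without blockers, and blocking removes both bands from 293T while leaving both in NCI-H1975. Each stock must also give both products without blockers.

With blockers, no bands means wild type at both sites, the exon 20 product alone indicates T790M, the exon 21 product alone indicates L858R, and both products indicate both mutations. Require agreement between runs, and sequence any faint or discordant product.

This works because a perfectly matched oligoribonucleotide prevents extension across the wild-type site, whereas a mismatch destabilises it and lets the mutant allele amplify. Your controls confirm that discrimination at 59 °C in every run. Report each mutation as detected or not detected, since heterozygous and homozygous stocks both retain the band.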